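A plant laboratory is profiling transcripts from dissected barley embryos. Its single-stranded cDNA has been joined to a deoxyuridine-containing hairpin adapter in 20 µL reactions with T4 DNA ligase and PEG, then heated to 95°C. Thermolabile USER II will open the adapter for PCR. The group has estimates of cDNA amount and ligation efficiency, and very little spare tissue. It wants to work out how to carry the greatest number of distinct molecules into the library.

A molecule amplifies well only if it is ligated, recovered and opened. Therefore:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Skipping the first cleanup makes its recovery 1, but leaves the cleaved fraction near 0.1, because ligated product cuts poorly in the heated mixture even though free adapter cuts well in ligation buffer. Purifying gives roughly 0.9 × 0.85, about eight times more. Extra PCR cycles are unlikely to replace the missing diversity.

So dilute each cooled reaction to 50 µL, purify on silica that retains short single strands, and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), incubate for 15 minutes at 37°C, and purify again to remove adapter fragments. Use an adapter with deoxyuridine in the stem, which cuts better than the loop.

These approximate factors rest on model oligonucleotides, and trace samples may recover less well. Check recovery with a product-sized oligonucleotide, and check cleavage by running a ligated, heated and purified mimic on a denaturing gel with and without digestion.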